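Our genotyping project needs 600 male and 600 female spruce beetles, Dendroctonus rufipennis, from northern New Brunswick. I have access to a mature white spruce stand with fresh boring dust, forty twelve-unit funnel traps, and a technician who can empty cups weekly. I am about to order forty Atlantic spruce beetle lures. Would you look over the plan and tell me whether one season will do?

Change the bait to MCOL, seudenol and spruce terpenes, with no frontalin. That mixture reflects what eastern beetles produce, whereas the Atlantic product pairs frontalin with seudenol. Expect very roughly four to ten times the catch, although support comes from few places and years.

Your forty traps let you verify this while collecting. Set ten blocks of four, spacing traps at least 15 m apart. Within each, randomize the eastern blend, that blend plus frontalin, and the Atlantic and Rocky Mountain lures, all with identical terpenes. The first pair shows whether omitting frontalin itself helps. If a cup spills, exclude that week throughout its block. Analyze totals with a Poisson mixed model, count ~ lure + (1 | block), checking overdispersion before the likelihood ratio test and Tukey contrasts.

Females will set your schedule. With about a quarter of the catch female, you need around 2,400 beetles, so divide that by catch per trap and allow for a second season. Identify every specimen before extraction, because eastern larch beetle also comes to this bait.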